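Serum is briefly withdrawn from mouse B cells so that protein-binding drugs can be tested on antibody class switching. Although the stimuli remain, fewer cells switch to IgE, because serum also provides glucocorticoid hormones that support this response. Switching to another class, IgG1, looks normal throughout.

Fly cells overproducing the signalling protein Hedgehog can run short even with serum. Hedgehog consumes cholesterol as it matures, and insects cannot make any, so precursor stays inside and secretion looks poor. In both cultures, a medium that sustains the cells undersupplies the particular activity being measured.

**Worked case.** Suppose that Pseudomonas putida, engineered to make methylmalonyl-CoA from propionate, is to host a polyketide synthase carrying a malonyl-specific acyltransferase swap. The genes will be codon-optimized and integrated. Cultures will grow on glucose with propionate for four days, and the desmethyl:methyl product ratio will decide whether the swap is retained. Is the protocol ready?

Here again, growth gives no assurance about a specialized demand. Malonyl-CoA corresponds to the hormone or cholesterol, and desmethyl product to IgE or mature Hedgehog. There is also a competing substrate, so scarcity could yield plenty of the wrong product and suggest faulty specificity.

In propionate-fed E. coli, malonyl-CoA is scarce enough that such swaps can make mostly methyl product. Adding the malonate importer MatC, the ligase MatB and malonate can shift the ratio over a hundredfold. In Pseudomonas the shortage is only a suspicion, so test it before judging the domain. Compare strains with and without matBC across several malonate doses, including zero and 20 mM, at fixed propionate. If supply is limiting, desmethyl titre should rise in the supplemented matBC strain. If nothing moves, confirm by LC-MS that malonyl-CoA increased before rejecting the swap.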